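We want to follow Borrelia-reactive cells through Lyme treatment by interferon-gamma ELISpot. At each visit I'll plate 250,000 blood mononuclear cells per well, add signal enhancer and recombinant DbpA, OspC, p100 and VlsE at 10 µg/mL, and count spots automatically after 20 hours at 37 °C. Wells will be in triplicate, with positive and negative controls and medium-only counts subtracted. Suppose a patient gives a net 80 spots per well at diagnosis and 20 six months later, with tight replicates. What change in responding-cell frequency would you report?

In an ELISpot, each cell that secretes enough interferon-gamma leaves one spot, so the count divided by the cells plated gives the responding frequency. Antigen dose determines how many of the specific cells get triggered, but that curve flattens as they are recruited, and further stimulation mostly makes spots larger.

Could a small dosing error matter here? Your 10 µg/mL is a generous, conventional concentration for recombinant protein, and it's the same at both visits. Even if it fell short of the plateau, a pipetting error of 5 to 10% should shift counts by roughly that much at most, which is nowhere near fourfold. Both counts are also comfortably readable, background has been subtracted, and the replicates agree.

So I'd multiply each by four, giving 320 responding cells per million at diagnosis and 80 per million at six months. I'd report a 75%, or fourfold, fall in the frequency of Borrelia-reactive interferon-gamma-secreting cells, from 0.032% to 0.008% of blood mononuclear cells.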